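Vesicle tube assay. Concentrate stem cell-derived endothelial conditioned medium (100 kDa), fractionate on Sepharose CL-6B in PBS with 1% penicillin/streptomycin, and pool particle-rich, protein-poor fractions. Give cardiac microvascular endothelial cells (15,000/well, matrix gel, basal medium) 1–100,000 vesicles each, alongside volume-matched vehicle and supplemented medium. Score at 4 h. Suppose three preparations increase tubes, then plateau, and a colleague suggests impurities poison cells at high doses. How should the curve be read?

The obvious reading is a saturating response. More vesicles give more tubes until uptake, signalling or the number of cells available to join the network becomes limiting. With 15,000 cells and four hours, there is only so much network to build.

Toxicity would undo that reading if an impurity rose with dose and cancelled further stimulation. The candidates are weak. Penicillin/streptomycin at 1% is the ordinary culture concentration even before dilution into the well, and volume-matched vehicle shares both the antibiotics and any dilution of the medium by PBS. Small solutes are not enriched by a 100 kDa concentrator, and they and most free proteins elute after the vesicles on CL-6B. The top dose is 1.5 × 10⁹ particles per well, which is unremarkable for cultured cells.

The shape also argues against poisoning. A toxin increasing over a wide dose range should eventually pull tube counts down, with rounded cells and broken networks. To hold the curve flat, it would have to balance the added stimulation at each dose in all three preparations. Saturation needs no such coincidence.

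The saturating response holds. Record that the preparations stimulate tube formation up to a maximum, report that maximum relative to vehicle and supplemented medium, and use the lowest dose that reaches the plateau for further work.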